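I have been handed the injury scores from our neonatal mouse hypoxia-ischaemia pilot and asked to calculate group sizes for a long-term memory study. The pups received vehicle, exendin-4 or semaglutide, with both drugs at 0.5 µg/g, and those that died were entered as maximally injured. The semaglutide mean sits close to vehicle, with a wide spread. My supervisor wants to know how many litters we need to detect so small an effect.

I cannot use that effect size yet. This semaglutide dose can cause prolonged hypoglycaemia and deaths in injured pups even when exendin-4 is tolerated, probably cancelling its protection. More litters would not remove that bias. I will separate deaths from survivors' scores, then request glucose readings from injured pups in every arm, before injection and 30 minutes, 2 hours and 24 hours afterwards. If they fall, we should pilot a single 0.25 µg/g dose with 2 mg/g oral glucose against vehicle plus glucose, confirming correction. I will base the calculation on that comparison.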